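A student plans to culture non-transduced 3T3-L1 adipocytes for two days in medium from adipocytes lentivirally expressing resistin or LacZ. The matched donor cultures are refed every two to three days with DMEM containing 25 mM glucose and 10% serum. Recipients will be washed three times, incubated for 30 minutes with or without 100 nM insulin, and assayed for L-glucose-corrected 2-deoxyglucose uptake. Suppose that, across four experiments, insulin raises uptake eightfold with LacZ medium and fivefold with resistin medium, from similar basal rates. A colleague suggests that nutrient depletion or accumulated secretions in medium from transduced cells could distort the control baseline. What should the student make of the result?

Conditioned medium does differ from fresh medium: adipocytes consume glucose and amino acids and release lactate, fatty acids and adipokines. The comparison here, however, is between two conditioned media, both from transduced adipocytes, in matched cultures on the same feeding schedule. The general effects of transduction and prior use are present in both arms. To create the difference, they would have to be substantially unequal.

Depletion is a weak candidate. The medium starts at 25 mM glucose and is replaced every two to three days, so even consumption of half would leave an ample supply at transfer. Three washes remove residual glucose that might compete with the tracer, and L-glucose corrects for trapped label and nonspecific entry. The results also argue against a distorted baseline. Glucose starvation or substantial stress typically raises basal uptake and compresses the insulin response, yet basal rates are similar and the controls respond eightfold, which is healthy for these cells. Turning eightfold into fivefold through the denominator alone would require a 60% higher basal rate, and that was not seen.

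One difference need not cancel: resistin could act on the donor cells and change what else they secrete. That would still be a consequence of resistin expression, so it bears on the mechanism while leaving the comparison valid.

The student should conclude that medium from resistin-expressing adipocytes impairs insulin-stimulated glucose uptake in untransduced cells. Stimulated uptake is about 38% lower, and the increment above basal falls from seven units to four, or about 43%. The LacZ medium already provides the appropriate control for the colleague's concern. Secreted resistin is the likeliest cause, and immunodepleting it from the medium would be the next step if she wants to show that it acts directly on the recipients.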